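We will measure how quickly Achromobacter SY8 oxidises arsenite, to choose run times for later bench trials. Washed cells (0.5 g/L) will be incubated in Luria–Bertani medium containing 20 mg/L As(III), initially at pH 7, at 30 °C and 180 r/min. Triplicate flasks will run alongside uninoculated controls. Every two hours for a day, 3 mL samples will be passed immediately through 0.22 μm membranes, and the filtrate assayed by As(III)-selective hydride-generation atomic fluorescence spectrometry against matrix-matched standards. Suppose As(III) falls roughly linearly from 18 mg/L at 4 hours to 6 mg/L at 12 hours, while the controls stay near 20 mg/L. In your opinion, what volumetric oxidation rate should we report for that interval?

The design suits the purpose. Immediate filtration stops the bacterial reaction, matrix-matched standards allow for the medium, and the steady controls exclude appreciable abiotic loss.

Because the assay follows dissolved As(III), arsenic removed with the cells would also be counted as oxidised. For that to explain the 12 mg/L decline, however, 0.5 g/L of cells would have to hold 24 mg of arsenic per gram, or 2.4% of their mass. Arsenite is mostly uncharged at pH 7 and binds weakly to cell surfaces, while resistant bacteria pump it out and oxidise it in the periplasm, releasing arsenate. Even a generous rough allowance of 1 mg/g accounts for only 0.5 mg/L, and retention would remain a minor share with some growth. The decline can reasonably be assigned to oxidation.

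The slope is (18 − 6) mg/L divided by (12 − 4) hours. Report a volumetric oxidation rate of 1.5 mg As(III) per litre per hour, about 20 μM per hour, for the 4 to 12 hour interval.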